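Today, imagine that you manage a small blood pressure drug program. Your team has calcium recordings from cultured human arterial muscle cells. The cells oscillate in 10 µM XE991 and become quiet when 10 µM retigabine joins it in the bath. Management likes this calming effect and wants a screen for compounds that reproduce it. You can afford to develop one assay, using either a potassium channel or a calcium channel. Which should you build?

Most people would choose the calcium channel, reasoning that Kv7 was already blocked, but nobody has measured that block. If these cells rely on Kv7.5-containing channels, about half the current is still flowing, and retigabine can drive it past its original level. With Kv7.4, you would get strong block and very little rescue. You could spend your whole budget on the wrong protein.

So first identify the subunits by quantitative PCR, with staining for support. Then clamp the cells and measure current in vehicle, in XE991, and in both drugs. Divide the current retigabine brings back by the current XE991 took away. One means complete rescue. Run Kv7.4 alongside as your sensitive comparison.

If recovery is near or above one, the cells repolarize as they go quiet, and deeper block weakens the effect, build your screen around the Kv7 subunits you found. If calming persists with the current demonstrably almost gone, test calcium channels as your candidate. Laboratories disagree about this rescue, and vessels vary, so check your own cells before committing the money.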